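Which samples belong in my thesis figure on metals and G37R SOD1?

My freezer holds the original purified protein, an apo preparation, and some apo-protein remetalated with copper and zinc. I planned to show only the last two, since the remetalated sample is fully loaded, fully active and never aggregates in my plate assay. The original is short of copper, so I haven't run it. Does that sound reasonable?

Run the original too, and compare free thiols in all three by maleimide-PEG labeling and SDS-PAGE. Copper addition can oxidize cysteines irreversibly despite full loading and activity, and remetalated SOD1 may stay soluble where cell-metalated protein aggregates. Test both under conditions that aggregate the original. Oxidation is only a suspected cause, and your samples also differ in copper, so remove the added metals and retest. Claim protection by binding if thiols are retained and aggregation comes back. If not, build the figure around original versus apo-protein, stating their metal contents.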